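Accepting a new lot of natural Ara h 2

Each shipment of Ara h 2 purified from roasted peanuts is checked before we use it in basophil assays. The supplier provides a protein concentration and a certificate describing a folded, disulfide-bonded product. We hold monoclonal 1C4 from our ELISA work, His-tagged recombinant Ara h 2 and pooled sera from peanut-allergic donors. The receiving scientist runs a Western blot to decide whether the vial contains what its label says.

A quick non-reducing blot could make you reject a good lot. Under those conditions, 1C4 can give no signal with the natural allergen while the recombinant stains clearly, making the shipment look at fault. Reduce by default, whatever the certificate says about folding and however well the ELISA works.

1. Prepare the 4× loading mix with 300 mM DTT, 200 mM Tris (pH 6.8), 4% SDS, 40% glycerol and a little bromophenol blue. DTT is the ingredient that decides the outcome. Keep a DTT-free version for comparison.
2. Add 5 µL of each mix to separate 15 µL portions of the new lot, giving 75 mM DTT in the reduced tube. Repeat with the recombinant, remembering that it cannot validate conditions for the lot.
3. Denature at 95 °C for 10 minutes. Load 2 µg in each lane on replicate gels, with empty wells between treatments to limit the spread of reductant.
4. Put one gel in Coomassie, which shows protein regardless of antibody binding.
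5. Blot a second onto nitrocellulose and block. Use 1C4 at 1:1,000, then alkaline phosphatase anti-mouse at 1:5,000, washing after each. Develop with BCIP/NBT to obtain the identity result.
6. When sera can be spared, probe a third replicate at 1:10 and follow with anti-IgE. The pool recognizes multiple epitopes and can reveal protein that 1C4 overlooks.
7. Judge the lot by its reduced lane. Two isoform bands around 16–18 kDa support identity, and the tagged control should sit slightly above them. A blank non-reduced lane does not establish absence or misfolding, particularly when stain and sera are positive. Do not check the stated concentration against recombinant band strength, because recognition differs.

This guidance rests on qualitative evidence from roasted material. The cause is unknown, and neither a role for roasting nor an effect on ELISA is established. Compare both mixes again whenever the antibody or source changes.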